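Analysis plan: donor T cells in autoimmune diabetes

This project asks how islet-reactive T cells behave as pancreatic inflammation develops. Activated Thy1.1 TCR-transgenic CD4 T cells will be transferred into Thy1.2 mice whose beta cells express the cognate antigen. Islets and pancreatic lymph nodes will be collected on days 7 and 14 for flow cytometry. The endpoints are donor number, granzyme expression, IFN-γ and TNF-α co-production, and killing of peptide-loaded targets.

The primary population will be all Thy1.1+ cells, whatever their CD4 staining. In tumours, activated donors can yield many CD4-negative cells with greater killing activity and less cytokine co-production. Requiring CD4 then lowers apparent numbers and cytotoxicity while inflating polyfunctionality. The evidence is narrow and may not carry over to islets, but antigen persists here too, so we will measure the fraction directly.

1. We will document input purity and CD4 expression. Harvested samples will undergo no CD4 enrichment.
2. We will select live singlets and then Thy1.1+ events, using matched mice given no cells to set the threshold. Beads will provide absolute counts.
3. The CD4-negative fraction, f, will be determined for each mouse, tissue and day in unstimulated aliquots, because restimulation can lower CD4.
4. CD4-negative donors must express TCRβ and lack CD8, B-cell, NK, myeloid and erythroid markers. Staining CD4 after permeabilisation will test for internalisation, and cognate peptide will test responsiveness.
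5. Counts, granzymes A and B, and peptide-induced cytokines will be reported for all donors and then for each subset. The overall frequency equals (1 − f) × the frequency in CD4-positive donors + f × the frequency in CD4-negative donors. If restimulation shifts CD4, we will flag the subset cytokine values and rely on the whole-donor gate.
6. Each sorted subset will be cultured for 16 hours, at ten effectors per target, with an equal mixture of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing will be 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

Where f proves negligible, we will note that CD4 gating makes little difference. We will not claim conversion without stringently sorted input, since rare pre-existing negative cells could expand, or infer from these measurements that either subset causes diabetes.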